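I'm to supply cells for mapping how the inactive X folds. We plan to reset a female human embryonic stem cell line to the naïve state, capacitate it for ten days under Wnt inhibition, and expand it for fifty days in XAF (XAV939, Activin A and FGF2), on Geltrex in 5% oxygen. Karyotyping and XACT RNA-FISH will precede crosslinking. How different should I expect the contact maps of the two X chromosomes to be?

The obvious fear after resetting is an abnormal chromosome count, but the karyotyping covers that.

I'm less comfortable with the gap between making a state and measuring it. We bridge seven weeks by carrying forward part of the treatment that made it. Yet establishing a state and copying it through many divisions are different jobs, and conditions that suit the first can let the second fail while the cells go on growing.

Here the state is X inactivation and the carried-over treatment is Wnt inhibition. I couldn't deduce which medium holds it better, but erosion is in fact faster in XAF than in E8. XIST expression is gone by about fifty days in XAF, while it persists in E8. The cause is unknown, and the evidence comes from one line. So our two maps will probably look too much alike, and I could end up reporting that the inactive X has little special structure when I had really mapped an eroded one.

The expansion should be in E8. I'll bank cells and take RNA and coverslips as capacitation ends, then follow XIST by qPCR every few passages. At baseline, three weeks and harvest, I'll add XIST RNA-FISH and H3K27me3 staining to the XACT probe. A cloud overlapping a domain counts as inactive, and loss of both with biallelic XACT counts as eroded. XACT can't decide alone, because a newly inactivated X may still express it. I'll crosslink as soon as there are enough cells.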